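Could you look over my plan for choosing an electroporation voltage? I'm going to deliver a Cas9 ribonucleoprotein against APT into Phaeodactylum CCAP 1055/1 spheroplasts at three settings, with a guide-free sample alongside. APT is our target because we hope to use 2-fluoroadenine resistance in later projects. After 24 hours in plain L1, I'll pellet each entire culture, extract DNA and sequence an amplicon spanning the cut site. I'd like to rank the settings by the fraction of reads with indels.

Your cells go straight from recovery medium into a DNA extraction, so the measurement never depends on their surviving 2-fluoroadenine. Plate composition matters when newly edited APT knockouts have to form colonies on that drug. In that situation, nearly all are lost unless the agar also contains 5 µg/ml adenine. Your readout has no such step, and plain L1 is the right recovery medium.

Use the same starting culture, cell number and ribonucleoprotein preparation for all three voltages, and harvest each sample at 24 hours. Wash the pellets, extract the DNA, and amplify across the cut site with a high-fidelity polymerase, keeping the cycle number the same throughout.

For each sample, divide the reads with an indel at the cut site by all aligned reads that span it. The guide-free sample gives you the background from PCR and sequencing errors, which you should subtract. Then rank the voltages by their corrected indel fractions and take the best setting forward, just as you planned.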